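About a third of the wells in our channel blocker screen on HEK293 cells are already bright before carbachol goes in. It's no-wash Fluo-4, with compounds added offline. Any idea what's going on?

Most likely the compounds are raising calcium during the offline incubation, or are fluorescent themselves. At screening concentrations, many channel blockers release stores or injure cells. A third is a lot, though, so check the plate map first: rows, columns or edges suggest dispensing or plating trouble.

Rerun a dozen offenders in new positions, adding them during the read, with matching cell-free wells.

- A rise over seconds to minutes, only with cells, suggests real calcium release, entry or toxicity. Retest at three- and tenfold lower concentrations, and check viability.
- An instant step that also appears without cells is compound fluorescence. Retest with a red calcium dye.
- A rise with vehicle alone points to DMSO or shear. Keep DMSO at 0.3% or less, dispense slowly, and use poly-D-lysine plates.

If none brightens again, check the original dispensing for uneven dye or quencher volumes. If you can't add online, read just before manual addition and repeatedly afterwards.

Don't count the bright wells as hits yet, because a high baseline or emptied stores will shrink the carbachol ΔF/F0 and mimic block. For future plates, take a pre-compound read and flag wells whose pre-carbachol baseline exceeds the vehicle mean by three standard deviations.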